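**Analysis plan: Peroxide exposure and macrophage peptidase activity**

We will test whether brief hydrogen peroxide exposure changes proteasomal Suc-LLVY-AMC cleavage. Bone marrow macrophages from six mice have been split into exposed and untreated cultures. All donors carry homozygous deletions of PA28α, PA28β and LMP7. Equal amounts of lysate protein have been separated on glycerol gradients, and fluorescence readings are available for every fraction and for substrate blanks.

Summed peak activity will be the primary outcome. Blots for PA28 and LMP7 would be necessary if we sought loss of either, because cleavage can overlook both, and inconsistent published findings would require checking with our own knockout controls. Our donors already lack these proteins, so neither can differ between treatments.

We will subtract blanks, define the peak from untreated cultures, and calculate an exposed-to-untreated ratio for each mouse. We will report the geometric mean ratio and its 95% confidence interval as the effect on cleavage.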